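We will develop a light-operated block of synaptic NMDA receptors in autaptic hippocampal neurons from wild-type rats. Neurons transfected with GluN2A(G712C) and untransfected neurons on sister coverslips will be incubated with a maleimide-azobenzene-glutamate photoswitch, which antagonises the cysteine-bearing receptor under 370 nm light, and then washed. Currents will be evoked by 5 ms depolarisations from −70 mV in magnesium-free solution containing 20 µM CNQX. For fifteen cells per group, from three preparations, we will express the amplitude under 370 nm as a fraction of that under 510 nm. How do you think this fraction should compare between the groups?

The groups differ in subunit expression as well as in the engineered cysteine. Extra GluN2A could alter receptor number, displace GluN2B and speed current decay. However, each cell is compared with itself under two wavelengths, so differences in baseline amplitude largely cancel. Overexpression matters to later claims about normal transmission, but it would not itself make the current light-sensitive.

What does not cancel is the share of current carried by labelled mutant receptors. Native subunits remain, and maleimide labelling will be incomplete, so the block will be diluted. Abolishing the difference would require almost no labelled subunit to reach synapses, which is unlikely given that expressed GluN2A ordinarily assembles with native GluN1 and enters them.

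Near-ultraviolet light, or photoswitch attached to native cysteines, could also affect the current. Both groups receive the same light and labelling, washing removes free compound, and antagonism requires tethering close to the glutamate site, so such effects should be small and shared.

With magnesium absent and AMPA receptors blocked, the evoked synaptic current reports NMDA receptors. The fraction should be clearly lower in transfected neurons and close to 1 in untransfected neurons. A partial block is expected, with a fraction of perhaps 0.5 to 0.8 as a rough estimate, reversing under 510 nm light.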